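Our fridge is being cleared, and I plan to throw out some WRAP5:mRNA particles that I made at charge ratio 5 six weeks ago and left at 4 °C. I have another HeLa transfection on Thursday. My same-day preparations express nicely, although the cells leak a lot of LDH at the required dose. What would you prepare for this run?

Rescue that tube, because it may be your better reagent. Discarding it assumes that particles only deteriorate, but one to three months of refrigeration after mixing can make them much less damaging while leaving expression strong.

On Thursday, make a matching fresh batch and dose neighboring wells equally. Read LDH after 24 hours and run the lysates on one blot, since this effect is not yet well established. If the older particles leak less and express enough, start formulating a month ahead routinely. If expression vanishes along with leakage, suspect material loss.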